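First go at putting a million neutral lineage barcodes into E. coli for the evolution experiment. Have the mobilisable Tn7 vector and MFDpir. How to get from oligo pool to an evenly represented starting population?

Clone the barcodes in bulk, mate them in, and keep every step well above a million cells. Use at least 20 random bases, amplify with about 8 to 10 PCR cycles, and insert between the Tn7 ends by Golden Gate. Electroporate a highly competent pir+ strain, plate, and check 20 clones for inserts. Move the pooled miniprep into MFDpir with 0.3 mM DAP, aiming for ten million transformants at both steps.

Mate washed donor and recipient 1:1 on DAP agar for about four hours, adding a tnsABCD helper donor if your vector lacks those genes. Pilot before barcoding to measure yield and recipient survival against a donor-free spot. If yield is low, add spots rather than excess donor, since repeated mating can kill recipients. If survival is poor, try the RP4 entry-exclusion gene trbK on the vector backbone, keeping the insertion neutral. Protection from there is unproven, so recheck survival.

Select on large plates without DAP, following the vector's temperature and induction requirements, and count dilutions alongside. Collecting about a million integrants from a much more diverse donor pool gives mostly one founder per barcode. If you need a fixed million-barcode set instead, collect at least ten million.

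Avoid broth outgrowth and scrape colonies while they are small and similar in size, since extra growth skews abundance and admits beneficial mutations. Check about 20 by PCR for insertion downstream of glmS and loss of the backbone.

Mix thoroughly and freeze single-use aliquots of at least a billion cells. Before evolving, sequence two independent preparations with UMIs at 30 to 100 reads per barcode to establish starting frequencies.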